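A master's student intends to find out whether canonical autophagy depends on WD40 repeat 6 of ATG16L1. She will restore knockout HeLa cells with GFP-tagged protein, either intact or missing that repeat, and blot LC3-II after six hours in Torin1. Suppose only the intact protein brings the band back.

**Does this show that repeat 6 is required?**
No. In such cells, single-repeat deletions essentially abolish canonical lipidation, whereas deleting the entire WD40 domain permits it.

**Is the entire domain therefore dispensable?**
No. Its loss delays induced autophagy by hours and reduces basal protein turnover.

**What should she do?**
Because results differ between labs, she should check repeat-deleted, domain-deleted and full-length lines together, using a 0–24 hour Torin1 series and a basal turnover assay. She should expect late lipidation without the domain, and on seeing it, drop the claim that repeat 6 is required.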